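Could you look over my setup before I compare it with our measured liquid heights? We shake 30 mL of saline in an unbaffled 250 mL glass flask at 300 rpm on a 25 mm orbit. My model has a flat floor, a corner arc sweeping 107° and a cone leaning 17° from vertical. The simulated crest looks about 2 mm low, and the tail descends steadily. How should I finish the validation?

Large shortfalls in crest and tail arise when the modelled corner stops at 90° and meets the cone at a kink. Your arc sweeps 90° plus the cone angle, so the junction is already tangent. Keep your mesh and make the ordinary comparison.

Plot the height where liquid fraction crosses 0.5 against angle from the centrifugal force. Sample 0.05–1 mm from the wall, stepping inward until the outline settles. Then assess leading edge, crest and tail individually, trusting the tail least because it blends into the film. A crest 2 mm low is within normal agreement.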